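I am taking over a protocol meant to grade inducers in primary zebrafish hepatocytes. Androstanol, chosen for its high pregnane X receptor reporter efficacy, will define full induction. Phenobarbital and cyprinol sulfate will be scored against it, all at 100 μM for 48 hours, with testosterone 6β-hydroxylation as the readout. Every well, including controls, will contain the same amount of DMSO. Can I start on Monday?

Solvent effects on the enzymes would be the usual objection, but DMSO is matched across wells.

I am less comfortable that our idea of a full response has been borrowed from another assay. The height of a curve belongs to the whole cell, including its uptake, its disposal of the compound and everything downstream of the receptor. The top performer in an engineered line need not mark the ceiling anywhere else.

Androstanol does not mark it in these hepatocytes. Sufficient phenobarbital produces approximately twice as much activity, which I could not have deduced, given that fish lack the constitutive androstane receptor. Cyprinol sulfate, also good in the reporter, barely lifts activity. Hepatocytes might break down steroids and bile salts more quickly, but that remains a guess. Worse, our single dose would conceal the reversal, because 100 μM is well above androstanol's half-maximal concentration of about 20 μM and far below phenobarbital's 0.9 mM. I would call the stronger inducer weak and think the reporter vindicated.

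So Monday's layout has to change. I can trust the reporter for roughly where each curve rises, but must measure how high it goes. I'll bracket 20 μM for androstanol, centre cyprinol sulfate on its reporter potency, and run phenobarbital up to 3 mM, with viability wells alongside. I'll keep the 48 hours, fit potency and maximum separately, and grade the compounds by maximal activity per milligram of protein, with none defined beforehand as full induction.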